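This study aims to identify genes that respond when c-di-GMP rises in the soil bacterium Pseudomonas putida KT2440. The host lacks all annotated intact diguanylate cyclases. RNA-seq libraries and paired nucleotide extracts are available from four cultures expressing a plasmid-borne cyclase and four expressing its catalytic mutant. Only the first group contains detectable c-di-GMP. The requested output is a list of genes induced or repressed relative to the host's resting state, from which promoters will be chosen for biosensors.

Cells expressing a catalytic mutant need not be in the resting state. The protein can take a near-wild-type c-di-GMP pool below detection, so an apparently induced gene may really have fallen in the control. The evidence comes from a single strain and is inconsistent across laboratories, so we will test for this directly.

**Sampling.** Before selecting genes, we will repeat both groups alongside the host with empty vector and wild type with empty vector. Inducer, antibiotics and growth phase will be matched, and every culture will supply RNA and a nucleotide extract.

**Contrasts.** The empty-vector host will be the reference for both c-di-GMP and log expression. Active minus empty vector will define the primary gene list. Mutant minus empty vector will identify effects of the dead protein. Active minus mutant will test dependence on catalysis.

**Promoter selection.** Provided the active enzyme raises c-di-GMP above the reference, we will advance genes that change in the same direction in the first and third contrasts. Genes shifted equally by both proteins will be set aside.

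**Nondetects.** These will be reported as upper bounds. If only the mutant is undetectable, its minimum fold reduction will be the reference level divided by the detection limit. An undetectable reference will be described as showing no detectable accumulation in these conditions, with the limit stated.

**Residual sources.** If the host retains c-di-GMP, we will search cyclase pseudogenes for intact catalytic domains and alternative starts beyond the disruption, as these may still yield enzyme. Candidates will be expressed through the intact ortholog's stop position, tagged at both ends, and compared with empty vector and a construct without the domain. Positives will be deleted from the host and assessed against the immediate parent.

**Confirmation.** A riboswitch reporter will check the nucleotide results across time points and media.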